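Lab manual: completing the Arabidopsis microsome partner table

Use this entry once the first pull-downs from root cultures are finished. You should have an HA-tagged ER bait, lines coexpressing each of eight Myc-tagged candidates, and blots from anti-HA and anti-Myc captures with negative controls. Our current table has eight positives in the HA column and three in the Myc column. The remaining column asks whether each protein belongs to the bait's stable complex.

The five one-way positives deserve attention, because authentic subunits can behave exactly like this. Keep them under consideration.

1. Separate gently solubilized microsomes by native PAGE and detect both tags. Migration with the bait carries most weight because it does not depend on capture by beads. Stop if the bait complex will not stay intact.
2. Give each antibody a wild-type lane. A large anti-HA background band could otherwise make unrelated lines look alike.
3. Reduce detergent in steps whenever a candidate is absent from the bait band. Extraction can dislodge a single member, so this precedes retagging or rejection.
4. Enter "subunit" for repeatable co-migration with a specific positive in either column. Enter "provisional" for co-migration only, since sizes can coincide. Enter "associated" for precipitation only after step 3, since bystanders also reach eluates.
5. Examine uncertain entries in a known subunit's mutant, using native and denaturing blots, because a displaced protein may remain abundant.

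These rules have had uneven success elsewhere. Check them against a known member in our material before finalizing the table.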